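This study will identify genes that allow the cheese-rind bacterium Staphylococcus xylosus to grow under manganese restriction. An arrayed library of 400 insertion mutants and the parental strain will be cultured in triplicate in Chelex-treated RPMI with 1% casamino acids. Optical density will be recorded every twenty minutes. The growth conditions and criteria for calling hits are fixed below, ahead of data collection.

Conventional single-metal dropout risks false negatives, because 1 µM iron can suppress a manganese-related defect. Precultures and screening medium will therefore receive only 1 mM MgCl₂ and 100 µM CaCl₂. Parallel arms will add manganese, iron or zinc singly at 1 µM, with the iron arm testing for masking, whose generality is unknown. The endpoint is the mutant-to-parent ratio of blank-corrected, pre-plateau density. Hits must fall below one unsupplemented and approach one with manganese, and iron rescue will not exclude them. Specificity will be claimed only if calprotectin reproduces the defect and a variant that cannot bind manganese does not.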